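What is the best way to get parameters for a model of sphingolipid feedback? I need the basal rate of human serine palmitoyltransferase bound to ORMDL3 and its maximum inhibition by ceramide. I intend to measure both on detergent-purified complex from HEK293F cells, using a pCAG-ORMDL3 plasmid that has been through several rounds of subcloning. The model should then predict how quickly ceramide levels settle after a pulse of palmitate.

Both parameters depend on intact ORMDL3, so examine the junction before its start codon first. With this vector and cell line, one 14-nucleotide remnant of cloning gives a predominantly faster-migrating protein that appears to lack its N-terminal end. It still forms the complex, which after purification has roughly double the activity and no ceramide response. Your model would inherit too much synthesis and no feedback, even with a flawless coding sequence.

If there are carried-over bases, reclone using a site that excludes all of them, and leave asparagine 2 unchanged. Look for a single full-length band and slightly more than half inhibition with saturating C6-ceramide.

As for why it happens, the remnant probably diverts translation to an internal start. That has not been established, and construct-dependent proteolysis could also explain it. A successful recloning shows that the change helped without distinguishing the two. You don't need to distinguish them, because deleting the remnant restores full-length protein and inhibition in either case. Fit your parameters to measurements from the remnant-free complex.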